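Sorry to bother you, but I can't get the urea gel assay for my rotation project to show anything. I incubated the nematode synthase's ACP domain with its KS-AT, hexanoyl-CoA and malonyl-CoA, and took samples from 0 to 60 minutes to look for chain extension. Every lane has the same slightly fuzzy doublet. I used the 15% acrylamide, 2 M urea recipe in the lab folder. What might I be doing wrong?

My best guess is that the gel can't distinguish your products, so the reaction may be working. Two extra carbons often barely shift an ACP, and the urea concentration needs tuning for each protein. Your doublet could be apo and holo ACP, of which only holo has the phosphopantetheine arm needed for activity.

The quickest check is intact-protein LC-MS of your starting ACP and a fresh reaction quenched with 1% formic acid. Holo is 340 Da above apo. Relative to holo, malonyl adds 86, hexanoyl 98 and the extended product 140. Loading without extension points to the KS fragment, an unsuitable starter or an ACP that works poorly with its KS once excised. In that case, try E. coli holo-ACP alongside yours, since a naturally free-standing carrier may work instead.

If the ACP is largely apo, treat 50 µM with 2 µM Sfp, 250 µM CoA and 10 mM magnesium chloride for an hour at room temperature, then desalt. You could also be losing the chains during handling, so use pH 7 for reactions, replace DTT or mercaptoethanol with TCEP, and never boil samples.

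Before another time course, make holo and hexanoyl standards from apo ACP using Sfp and the corresponding CoA. Run them on cold, fresh, SDS-free 20% gels with 0.5, 2.5 and 5 M urea. Include an octanoyl standard too: if it won't separate from hexanoyl, you're unlikely to see extension and should switch to LC-MS.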